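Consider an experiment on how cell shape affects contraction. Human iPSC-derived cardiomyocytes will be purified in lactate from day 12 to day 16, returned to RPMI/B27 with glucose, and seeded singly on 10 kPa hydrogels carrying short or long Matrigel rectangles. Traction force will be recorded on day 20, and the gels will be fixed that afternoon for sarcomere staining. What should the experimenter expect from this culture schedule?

The schedule should provide cells well suited to the measurement. At day 20 on soft gels, cells returned to glucose can be somewhat larger and stronger than cells kept in lactate.

The choice of medium becomes a concern when single, lactate-purified cardiomyocytes must stay on hydrogels for weeks. Glucose-fed cells can then lose their early lead, weakening and dropping out sooner than those maintained without glucose. Results differ between labs, so anyone planning to reach day 40 should first compare both media in their own cells for that long.

Here the cells are fixed on day 20. The experiment is over before a later decline could matter, and no conclusion is being drawn about older cells. The ordinary procedure therefore applies.

1. Finish the four days of purification on day 16 and return the cultures to RPMI/B27 with glucose.
2. On day 17, replate onto the patterned gels in that medium, adding 5 µM Y-27632 and 5% KnockOut Serum Replacement.
3. Remove both supplements after 24 hours. Give both pattern shapes the same medium at the same times.
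4. On day 20, select beating cells that each occupy one rectangle, and record them under 1 Hz pacing.
5. Fix the gels for staining.
6. Report the number of cells and the geometric mean force for each shape. To obtain this mean, average the natural logarithms of the forces and exponentiate the result. State the medium and the day of measurement with the values.

Seeding needs only the usual allowance for empty patterns, doublets and cells that do not beat. There is no need to budget for weeks of losses or to run a long comparison of media first. Return the cells to glucose and carry out the experiment as planned.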